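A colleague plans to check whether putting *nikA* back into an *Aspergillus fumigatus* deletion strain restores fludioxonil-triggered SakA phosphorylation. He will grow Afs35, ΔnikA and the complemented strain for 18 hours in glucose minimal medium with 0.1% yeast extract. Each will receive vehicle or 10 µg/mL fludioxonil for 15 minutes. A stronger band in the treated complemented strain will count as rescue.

He could score a failed complementation as a success, because ΔnikA itself visibly gains phospho-SakA at this dose. He should give all three strains vehicle, 0.1, 1 and 10 µg/mL, comparing each with its own vehicle and untreated wild type. The deletion's low-dose bands look unchanged by eye, but its high baseline could conceal small increases. He should therefore also measure *catA*, which wild type induces at both lower doses and ΔnikA does not. He should accept rescue only if the complemented strain regains the response at those lower doses.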